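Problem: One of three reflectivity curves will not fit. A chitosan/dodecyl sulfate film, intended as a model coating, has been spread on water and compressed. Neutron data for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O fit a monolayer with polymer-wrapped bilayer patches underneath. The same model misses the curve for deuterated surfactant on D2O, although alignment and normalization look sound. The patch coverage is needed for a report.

The third film may carry fewer patches. Coverage can depend on isotopic composition, and substantial patches can become undetectable even when two other contrasts agree. Test this before distorting the bound polymer layer.

1. Simulate every contrast from zero coverage to beyond your current estimate. Start the troublesome curve with neither the bilayer nor its underlying polymer, retaining the polymer bound to the monolayer. Removing only the bilayer achieves little, because deuterated surfactant nearly matches D2O.
2. Share the chain, headgroup and bound-polymer parameters, with equal molar amounts of chains and headgroups.
3. Share the thicknesses of the bilayer and its polymer, but fit their volume fractions for each contrast, allowing zero.
4. Keep this separation only if it clearly improves on the fully shared fit.

Report coverage by contrast, describing zero as "no extended structures resolved." Film variability or misassigned polymer could also contribute, and the effect's size and direction are not established for chitosan. Check with repeat films and ellipsometry on each isotopic composition.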